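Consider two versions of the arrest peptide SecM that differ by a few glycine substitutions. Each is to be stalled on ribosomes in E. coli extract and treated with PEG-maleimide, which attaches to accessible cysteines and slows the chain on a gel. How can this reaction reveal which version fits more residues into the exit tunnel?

The informative feature is the distance at which labelling is lost. Beyond the tunnel, labelling reaches a plateau characteristic of each construct. An extended chain may reach about a quarter labelled while a compact one approaches half, so treating weak labelling there as compaction can reverse their order. The recommended practice, not yet formally compared with single-site measurement, is to test individual cysteines at five-residue intervals from 45 to 20 residues from the P-site. Find where each profile falls sharply below its own plateau and remains low. Assign greater compaction to the chain whose fall lies further out.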